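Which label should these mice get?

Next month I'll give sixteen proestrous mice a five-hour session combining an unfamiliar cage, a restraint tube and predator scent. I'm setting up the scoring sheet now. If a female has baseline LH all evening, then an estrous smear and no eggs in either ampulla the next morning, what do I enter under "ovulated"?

Leave it blank until you have teased apart both oviducts from end to end. You will usually find nothing, but an occasional mouse like this has eggs further along. This has been seen in very few animals, and whole cohorts can lack it. The smear cannot decide the matter, because it reflects estradiol exposure even without ovulation. If eggs turn up, enter "beyond ampulla, timing unconfirmed", since early ovulation and faster transport are both possible. If both sides are empty throughout, enter "none detected by collection".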